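Do I ever test what my controls are supposed to leave alone? Two things I've been reading make me doubt it.

The complex that recognises yeast replication origins has a mutant, Orc4-R267A, supposedly able to grip DNA normally without splitting ATP. In demanding binding assays, ATP no longer strengthens its grip. Someone using it could blame hydrolysis for a binding failure.

Then there is Zymomonas, a bacterium whose ATP rises after an acid pulse. A strain missing ATP synthase's catalytic head looks like the perfect blank, but it is inexplicably poor at making ATP by other means too. Both controls have two defects and get read as having one.

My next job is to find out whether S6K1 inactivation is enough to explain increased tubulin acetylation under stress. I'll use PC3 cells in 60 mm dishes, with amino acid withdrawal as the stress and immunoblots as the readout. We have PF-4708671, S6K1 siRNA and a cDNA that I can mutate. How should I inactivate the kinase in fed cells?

I also want a single defect, in machinery whose parts depend on each other. The drug would be my mutant, catalysis my hydrolysis, and whatever else S6K1 does my DNA binding or alternative ATP supply. If acetylation dropped, I'd be tempted to call catalysis necessary.

No analogy could tell me the particulars: PF-4708671 pushes Thr389 phosphorylation up as it blocks activity, while stress brings both down. So it can't stand in for stress, and needn't preserve non-catalytic functions. It lowers acetylation in PC3 cells, possibly because the dephosphorylated form is the useful one.

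I'll deplete S6K1 and add back siRNA-resistant wild-type, kinase-dead, non-phosphorylatable and phosphomimetic versions. Vehicle, starvation and drug (10 µM, three hours) will be separate arms. In each I'll measure phospho-Thr389, phospho-S6 and acetylated tubulin over their totals. If the model holds, non-phosphorylatable S6K1 should support acetylation better than the phosphomimetic.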